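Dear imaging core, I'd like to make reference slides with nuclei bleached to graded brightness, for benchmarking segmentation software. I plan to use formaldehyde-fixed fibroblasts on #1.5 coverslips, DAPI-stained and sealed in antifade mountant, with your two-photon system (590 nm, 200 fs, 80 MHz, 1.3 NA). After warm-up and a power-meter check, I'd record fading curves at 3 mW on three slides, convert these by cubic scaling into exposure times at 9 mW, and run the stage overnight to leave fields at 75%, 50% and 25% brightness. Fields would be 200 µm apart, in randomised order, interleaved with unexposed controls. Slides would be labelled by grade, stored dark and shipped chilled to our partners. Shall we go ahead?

The labels on these slides will promise a particular remaining brightness, so I'm tracing what connects that brightness to exposure time. Two photons at 590 nm supply roughly the energy of one at 295 nm, which can excite DAPI, so I expect bleaching to occur. Fixed cells remove concerns about movement and repair. Spacing of 200 µm should prevent cross-exposure provided the scanned fields are smaller than that, and randomisation with interleaved controls helps with staining variation and overnight drift. Antifade slows bleaching, but it is also present during calibration.

The conversion between powers is less secure. Two-photon fluorescence normally rises with the square of power, but bleaching can involve further absorption from excited states, so its exponent depends on dye, wavelength and mountant. Cubic behaviour is plausible, yet curves recorded only at 3 mW cannot test it. They would look equally convincing whatever the true exponent, and saturation at this tight focus could change the exponent before you reach 9 mW.

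Your conversion shortens exposures 27-fold. If bleaching is really quadratic, and I assume simple exponential fading for a rough estimate, the intended 75%, 50% and 25% fields would retain about 91%, 79% and 63%. With fourth-power behaviour they would retain about 42%, 13% and 2%. Both batches would look nicely graded, and neither the power meter nor the unexposed controls would flag the error unless someone measured the final brightness ratios.

I also wonder whether fading seen during the scan matches what partners will see. DAPI can photoconvert to forms with shifted emission, and some lost signal may return in the dark, so the detection band and timing matter.

I would make one change before the overnight run: replace the cubic conversion with a short exposure series at 9 mW, using the production scan settings. I'd read it against unexposed fields in an ordinary DAPI channel after a day of dark storage and take the exposure times from that curve. Cubic scaling might turn out to be close, but I'm fairly confident that assuming it carries a substantial risk of mislabelled standards.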